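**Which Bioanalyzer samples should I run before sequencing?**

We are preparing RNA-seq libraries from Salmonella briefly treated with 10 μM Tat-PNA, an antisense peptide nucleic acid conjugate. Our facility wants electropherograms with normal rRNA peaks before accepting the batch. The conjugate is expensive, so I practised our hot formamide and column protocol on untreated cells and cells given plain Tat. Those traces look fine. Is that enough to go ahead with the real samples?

**Best answer**

No, spend some conjugate on a pilot. Cells exposed to intact Tat-PNA can yield 23S and 16S rRNA with substantially altered mobility after hot formamide extraction, even when column-purified. Both of your practice conditions would miss this. Your instrument also infers size from mobility, so you could mistake an extraction problem for damaged RNA.

Take untreated, targeting and scrambled Tat-PNA cultures and halve each. Lyse one half your current way. Stabilize the other with RNAprotect Bacteria, pellet it, and incubate in 0.5 mg/mL lysozyme in TE (pH 8.0) for five minutes at room temperature. Mix in 3.5 volumes of RLT, then 1.5 times the combined volume of absolute ethanol. Use miRNeasy columns for both halves.

Overlay the traces at equal input. If treated peaks match untreated peaks only after lysozyme, use that lysis for the entire batch.

The effect is known from urea gels in one strain, and its appearance on a chip is uncertain. Cross-check 60–100 ng on a 6% polyacrylamide, 7 M urea gel.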